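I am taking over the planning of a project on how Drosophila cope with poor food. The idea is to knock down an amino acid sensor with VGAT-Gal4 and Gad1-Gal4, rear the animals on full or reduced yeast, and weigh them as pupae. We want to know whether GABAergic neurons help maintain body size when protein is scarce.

It would be tempting to treat one driver as confirmation of the other. But in third instars, the characterised lines cover different cells, only some of them GABA-positive, and VGAT-Gal4 alone reaches the insulin-producing cells (IPCs), which control growth. I could get light pupae by two routes. The functional mapping comes from Sxl and larval mass at 29°C, so I must do my own for this sensor.

First I'll look at UAS-CD8::GFP with Ilp2 staining on both diets, when growth diverges and in late third instar. That only tells me about expression.

The key cross is Ilp2-Gal4 knockdown, which stays in even if phospho-Akt looks ordinary. I'll repeat it with Ilp2-lexA::VP16 and lexAOP-Gal80 to distinguish IPCs from that driver's faint nerve cord expression. Whether this protection transfers to VGAT-Gal4 is untested, but I'll try it if my stock labels IPCs. I'll stain for the sensor to verify protection and weigh by sex against no-RNAi and no-LexA controls on each diet.

Rescue would point to IPCs, and any leftover deficit sends me to the other cells. Unless I pin the effect on the GABA-positive ones, I'll describe it by driver.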